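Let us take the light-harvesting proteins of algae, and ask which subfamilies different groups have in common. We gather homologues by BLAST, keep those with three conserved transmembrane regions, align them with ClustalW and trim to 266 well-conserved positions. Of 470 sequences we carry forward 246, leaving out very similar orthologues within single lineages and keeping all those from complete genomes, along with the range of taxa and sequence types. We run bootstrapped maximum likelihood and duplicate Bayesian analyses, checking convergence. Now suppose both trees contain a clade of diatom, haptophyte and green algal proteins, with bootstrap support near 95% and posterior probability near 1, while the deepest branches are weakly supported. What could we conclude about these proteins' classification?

A subfamily is defined by the common ancestry of its proteins, so what matters is whether this particular clade is reliable. One concern is that dropping 224 of 470 sequences could alter the branching. Sparse sampling misleads chiefly when it removes divergent intermediates that would break up long branches. Here the omitted sequences have close relatives still in the tree, while taxonomic range and complete genome repertoires are retained. Pruning could shift weak nodes, but is unlikely to create a clade with about 95% bootstrap support.

The weak deepest branches might also seem troubling. However, 266 positions can readily identify a group while holding too little signal to order ancient duplications. Uncertainty about how the groups connect does not undo strong support for membership of one of them.

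These diatom, haptophyte and green algal proteins can therefore be classified as one subfamily shared across the three lineages, despite their different plastid histories and pigments. That distribution would fit the LI818/LHCSR/Lhcx group, if known members fall within the clade. The trees do not establish its sister subfamily, distinguish ancient inheritance from endosymbiotic or horizontal transfer, or imply that the algae themselves are closest relatives.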